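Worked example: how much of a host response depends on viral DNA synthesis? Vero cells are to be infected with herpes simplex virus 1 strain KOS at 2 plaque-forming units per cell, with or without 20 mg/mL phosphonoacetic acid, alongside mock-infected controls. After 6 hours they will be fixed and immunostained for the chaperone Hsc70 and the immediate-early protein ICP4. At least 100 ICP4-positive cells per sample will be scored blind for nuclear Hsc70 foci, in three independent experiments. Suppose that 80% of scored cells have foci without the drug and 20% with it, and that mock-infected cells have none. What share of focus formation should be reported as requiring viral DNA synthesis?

No share should be reported from this experiment. The arithmetic gives (80 − 20)/80 = 75%, but that assumes selective inhibition of viral DNA synthesis. Phosphonoacetic acid at 20 mg/mL is about 140 mM, roughly 50 to 100 times the usual 200–400 μg/mL. That dose would impose a large osmotic load, chelate divalent cations, inhibit host polymerases and, unless neutralised, acidify the medium. Foci could therefore disappear because the cells are poisoned. Scoring only ICP4-positive cells does not fix this, since immediate-early expression does not demonstrate normal cell function. Check whether the concentration is a unit error or the stock strength, then use about 400 μg/mL, confirming viability and inhibition of viral replication.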